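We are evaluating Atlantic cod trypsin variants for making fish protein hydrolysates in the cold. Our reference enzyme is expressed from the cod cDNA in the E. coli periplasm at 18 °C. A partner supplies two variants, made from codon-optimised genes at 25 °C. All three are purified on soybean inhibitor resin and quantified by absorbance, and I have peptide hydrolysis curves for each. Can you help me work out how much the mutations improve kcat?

Remake both variants in your reference cDNA, altering only the necessary codons, and express them beside the reference at one temperature with identical handling. Synonymous codons and growth temperature can themselves shift a disulphide-rich protease's apparent kcat severalfold. Sticking to an inhibitor does not establish full activity, and absorbance counts defective enzyme too. Compare several independent batches, ideally using kcat = Vmax/[titrated active sites], and accept only gains larger than batch variation. The evidence comes from a different protease, so check yours by producing the reference both ways. Your present curves cannot separate mutation effects from production effects.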